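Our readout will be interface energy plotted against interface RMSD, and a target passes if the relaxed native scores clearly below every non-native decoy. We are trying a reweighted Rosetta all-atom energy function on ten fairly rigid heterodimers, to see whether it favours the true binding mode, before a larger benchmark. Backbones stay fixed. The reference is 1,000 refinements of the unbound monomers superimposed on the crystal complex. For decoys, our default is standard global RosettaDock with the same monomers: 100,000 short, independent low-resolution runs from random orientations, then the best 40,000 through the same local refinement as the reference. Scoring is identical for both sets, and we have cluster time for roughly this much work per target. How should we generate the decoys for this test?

A pass should mean that the function has no false minimum as deep as the native one. For that, the scores must be comparable, the native must have no structural head start, and the search must find the dangerous competitors. Identical scoring covers the first. Both sets use unbound monomers, which covers the second, and fixed backbones are reasonable for fairly rigid partners.

That leaves the search, which we're trusting because it's called global. Is 100,000 actually a lot? With a couple of hundred surface patches on each partner and a few dozen twists, there are around a million coarse arrangements, each containing narrower all-atom wells. Short runs move downhill a little, but could easily miss many tightly fitting false interfaces. Refining 40,000 survivors can't recover distant sites that were never visited, and the low-resolution filter may discard ones your new weights would love.

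Meanwhile, the native is handed its location and gets 1,000 tries at finding the bottom, while a typical false site gets one or a few. So even a poor function could produce a lovely gap, and the plot wouldn't tell you why. Missing competitors pushes you towards a pass, which is exactly the result that would launch the larger benchmark.

More random starts would exceed your budget. An FFT docking search, though, scans translations exhaustively over a grid of rotations, usually in CPU hours. It has its own scoring bias, but it systematically finds shape-complementary poses, which should make harder competitors.

So I'd replace the random low-resolution stage with FFT docking of the unbound monomers, using something like ZDOCK. Cluster the poses and spend about 20,000 refinements across a few thousand diverse non-native representatives, using the reweighted function. Then give the twenty best distinct sites that remain non-native 1,000 refinements each, matching the reference, and judge the gap against those.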